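Seeing a gene absent from two maps of a regulator's binding sites, you might declare it an indirect target. But maps made by crosslinking and antibody capture can miss the same sites, possibly because neighbouring proteins get in the way. Repeating a detection principle repeats its omissions.

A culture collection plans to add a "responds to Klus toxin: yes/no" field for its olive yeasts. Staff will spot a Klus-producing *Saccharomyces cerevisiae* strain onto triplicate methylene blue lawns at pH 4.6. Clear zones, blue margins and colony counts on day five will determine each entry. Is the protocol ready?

Look for a limitation common to all the evidence, because it will survive any amount of cross-checking.

- The two maps match the three plate scores.
- Reliance on antibody capture matches reliance on death or inhibition.
- An overlooked site matches a living, altered lawn.
- A false "indirect" matches a false "no".

The protocol therefore risks undercounting responders. Yeast can respond with a late, raised white halo enriched in elongated cells while all three scores stay negative. This occurs in a *Kodamaea ohmeri* strain, and its frequency elsewhere is unknown.

Before entering "no", extend incubation, using a known halo-forming pair to set the endpoint. Include the producer's toxin-cured derivative. Sample lawn beside both spots and far from them, and calculate the ratio of elongated to normal cells. Enter "yes" for elongation found only around the toxin producer, even if nothing dies.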